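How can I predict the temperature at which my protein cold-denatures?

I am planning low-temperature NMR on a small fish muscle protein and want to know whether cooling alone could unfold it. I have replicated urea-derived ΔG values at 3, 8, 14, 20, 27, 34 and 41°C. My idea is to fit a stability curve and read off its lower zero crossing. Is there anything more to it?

That crossing depends strongly on ΔCp, so first establish which points can be trusted to determine it. Your coldest values look the most relevant, but two-state analysis can yield a cold plateau where ΔG ought to decline. Fitting through one gives too small a ΔCp and too broad a curve, pushing the predicted crossing too cold.

Hold back 3 and 8°C and fit the rest to ΔG(T) = ΔHs + ΔCp[T − Ts − T ln(T/Ts)]. Temperatures are absolute, and ΔHs is the enthalpy at the most stable temperature, Ts. Do the held-back values match the extrapolation, allowing for its uncertainty and theirs? If so, include them. If they miss systematically, leave them out, say so, and check that further trimming barely changes ΔCp. Then solve for ΔG = 0 below Ts, bootstrapping replicates for an interval.

The firm precedent is just one protein, wild-type E. coli RNase H, so yours may behave normally. If you do find a plateau, it does not prove extra stability. It also makes even the corrected crossing tentative, since you would be extrapolating into a range where the two-state model appears to fail.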